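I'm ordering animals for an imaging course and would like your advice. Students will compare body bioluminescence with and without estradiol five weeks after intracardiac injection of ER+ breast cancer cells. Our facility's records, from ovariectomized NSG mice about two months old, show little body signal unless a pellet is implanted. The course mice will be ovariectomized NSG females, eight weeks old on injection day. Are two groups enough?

Yes, use the two groups, with placebo pellets as your low-growth comparison. That expectation becomes unsafe in mice over a year old, which can support widespread ER+ metastases without estradiol even after ovariectomy. Yours will be eight weeks old, like those in your records, so the recorded estrogen response is the right guide. Randomize mice to estradiol or placebo, take group sizes from your existing data, and image weekly under the usual humane endpoints. Have students compare the rise in body signal above a tumor-free mouse's background.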